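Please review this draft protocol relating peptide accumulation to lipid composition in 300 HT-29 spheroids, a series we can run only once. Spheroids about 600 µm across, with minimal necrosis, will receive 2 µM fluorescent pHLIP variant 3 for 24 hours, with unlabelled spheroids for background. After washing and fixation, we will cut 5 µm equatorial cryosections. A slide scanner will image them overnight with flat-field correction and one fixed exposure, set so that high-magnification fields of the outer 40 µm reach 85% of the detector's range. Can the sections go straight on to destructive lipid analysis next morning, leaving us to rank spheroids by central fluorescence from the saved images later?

The ranking depends on the saved images recording central fluorescence within the detector's linear range, since lipid analysis removes any chance of imaging again. Flat-field correction deals with uneven illumination, unlabelled spheroids supply the background, and minimal necrosis makes trapping in dead tissue a minor concern. A fixed exposure is also right for comparing sections. What remains is whether the outer 40 µm is a suitable place to set it.

It would be suitable if the rim were the brightest region, as it is for many probes that penetrate poorly. However, pHLIP is a peptide of only a few kilodaltons. Even assuming a hindered diffusion coefficient of 10 µm² per second, the characteristic time to travel a 300 µm radius, taken as distance squared over that coefficient, is about two and a half hours. Membrane binding will slow this, but 24 hours gives considerable opportunity to reach the centre.

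Retention then depends on acidity, because protonation drives pHLIP to insert across membranes. A 600 µm spheroid accumulates acid in its interior even without necrosis, while its rim stays near the pH of the medium. Washing should further favour inserted peptide over loosely bound peptide. The centre could therefore easily be brighter than the region used for calibration.

With the rim at 85% of the range, a centre only about 1.2 times as bright will saturate. The strongest accumulators would then all read at the same ceiling, and neither background subtraction nor flat-field correction could recover their order. The images might still look convincing at a glance.

The sections should not go straight to lipid analysis under this protocol, because there is a substantial risk of irreversibly clipping the very signal to be ranked. The fixed exposure should instead be set on the brightest regions of several whole sections, centres included, with generous headroom. The sections should then be held until the raw overnight images have been checked for central saturation and rescanned if necessary.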